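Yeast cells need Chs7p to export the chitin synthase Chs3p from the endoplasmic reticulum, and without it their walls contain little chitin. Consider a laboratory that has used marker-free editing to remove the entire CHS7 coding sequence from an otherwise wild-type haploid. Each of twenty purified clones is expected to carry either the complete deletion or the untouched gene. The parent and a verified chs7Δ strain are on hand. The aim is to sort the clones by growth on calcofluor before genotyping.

Begin by asking how large a difference the plate must detect. When additional trafficking mutations return a little chitin to a resistant strain, YPD is unreliable. At 50 µg/mL calcofluor it can conceal the gain, and at 100 µg/mL it can inhibit mutants that have gained nothing. Such experiments are better run on neutral-buffered synthetic complete medium at about 50 µg/mL.

Here, each clone either has CHS7 or lacks it, in an otherwise identical host. The contrast is between normal chitin and the loss of most of it, so the standard YPD assay is suitable.

1. Prepare YPD agar with 10 g yeast extract, 20 g peptone, 20 g glucose and 20 g agar per liter. Sterilize it and cool it to about 55°C.
2. Pour half as dye-free plates. Add filter-sterilized calcofluor to the remainder to give 50 µg/mL, mix and pour. Store these plates in the dark.
3. Grow the clones, the parent and the verified deletion in YPD. Adjust all cultures to the same optical density and make four tenfold dilutions.
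4. Spot equal volumes on both media, including both controls on every plate. Incubate at 30°C and inspect on days two and three.
5. Read the controls first. Both should grow without dye, but only the deletion should grow well with it. If the parent is insufficiently inhibited, repeat at 100 µg/mL and confirm that the deletion still grows. A higher dose is acceptable for a contrast this strong.
6. Score clones that resemble the deletion control as probably edited, and those that resemble the parent as unedited. Retest any that grow poorly without dye.
7. Confirm the resistant clones by PCR across the locus, because spontaneous mutations in other genes can also confer resistance.

The plate and the PCR together answer the question, and a chemical chitin assay is unnecessary.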